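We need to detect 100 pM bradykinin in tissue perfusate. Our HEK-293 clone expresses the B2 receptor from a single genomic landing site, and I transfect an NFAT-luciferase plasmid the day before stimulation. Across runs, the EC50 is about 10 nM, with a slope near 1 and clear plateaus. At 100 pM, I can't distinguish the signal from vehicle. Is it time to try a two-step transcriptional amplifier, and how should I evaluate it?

Each point on your curve adds up light from thousands of cells, each responding according to its own receptor level. When the receptor arrives by transient co-transfection, those levels vary enormously, which probably explains why such curves can badly understate sensitivity. In that situation, one integrates the receptor and measures again before amplifying. Yours already sits at one genomic site in a clone. Only the reporter is transient, and that is an acceptable format for this decision.

So take the 10 nM at face value and proceed. Your target produces 1/(1 + 10/0.1), or about 1%, of the response range, which fits its disappearance into noise.

Place a transactivator under the NFAT promoter and luciferase under that transactivator's target promoter. Compare this circuit with the direct reporter in the same clone, using triplicate dose series with matched medium and timing. Watch the baseline, because leak gets amplified too. Accept the design if responses around 100 pM rise with dose and exceed vehicle by three standard deviations. Then confirm antagonist blockade and performance in perfusate.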